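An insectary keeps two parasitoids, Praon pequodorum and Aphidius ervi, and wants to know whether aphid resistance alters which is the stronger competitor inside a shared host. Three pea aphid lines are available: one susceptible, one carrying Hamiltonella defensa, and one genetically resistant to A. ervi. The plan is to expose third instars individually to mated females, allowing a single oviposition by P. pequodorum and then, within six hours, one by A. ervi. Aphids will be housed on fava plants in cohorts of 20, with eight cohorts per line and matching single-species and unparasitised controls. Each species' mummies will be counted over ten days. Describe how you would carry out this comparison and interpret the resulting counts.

P. pequodorum always goes in first, so it could have a head start. However, the eggs of both wasps take days to hatch, making six hours a small lead, and the order is the same in all three lines. It should not create a difference between lines, so I would keep the design and state the order used.

I would watch each attack, discard aphids stung twice by the same species, and spread females and exposure days evenly across lines. Single-species controls would be exposed alongside, with all cohorts randomised in one chamber at about 20 °C. I would remove newborn nymphs and score daily through day ten, recording each mummy type, living aphids and other deaths. The mummies are easy to separate: Praon spins a cocoon beneath the aphid's skin, whereas A. ervi pupates inside a rounded, bronze mummy.

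The cohort is the replicate, giving eight per line and treatment. For each wasp, I would model mummies out of aphids exposed with a binomial model allowing for overdispersion, using line, single versus double parasitism, and their interaction. Unparasitised cohorts supply background mortality.

The doubly parasitised counts show which wasp wins on each line, and the single-species controls explain why. If A. ervi takes most susceptible hosts but P. pequodorum takes most resistant ones, the outcome has reversed. If A. ervi also fails alone in those resistant lines while P. pequodorum does well, the simplest explanation is that resistance removes one contestant. If P. pequodorum still produces fewer mummies there than it does alone, A. ervi imposes a cost even when it ultimately fails. Similar shares of mummies across lines, with reasonably narrow intervals, would mean that resistance in these lines leaves the competitive ranking unchanged.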